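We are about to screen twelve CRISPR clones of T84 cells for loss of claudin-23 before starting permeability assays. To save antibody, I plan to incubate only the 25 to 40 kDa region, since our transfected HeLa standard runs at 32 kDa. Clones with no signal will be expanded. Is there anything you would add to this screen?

That window could make every clone look like a knockout, and the parental line too. Endogenous claudin-23 in T84 can appear at around 130 kDa, probably because it stays oligomerized in SDS. Your HeLa standard locates only the monomer.

Spend the antibody on one full-size pilot blot first. Resolve and transfer approximately 15 to 250 kDa, loading parental cells, a non-silencing control, two independent knockdowns and the HeLa standard. Harvest the T84 cultures at the same confluence and maturity, because differentiation raises expression. View the entire lanes and find the bands that both knockdowns diminish. This step matters because the 130 kDa figure has limited support and might shift with your protocol.

Then screen the clones on uncut membranes for loss of those bands, always beside a visibly positive parental lane. Confirm candidates by sequencing and by loss of junctional staining. Signal that survives a confirmed knockout is probably nonspecific. Record the apparent masses along with how you lysed, reduced and heated the samples.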